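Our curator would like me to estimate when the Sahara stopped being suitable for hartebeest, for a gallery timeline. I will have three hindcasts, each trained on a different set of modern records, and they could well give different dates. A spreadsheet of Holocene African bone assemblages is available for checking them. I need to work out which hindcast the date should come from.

My date depends on the model choice, so that choice must survive a change of test sites. Keeping only species-rich assemblages won't sharpen discrimination. For these hartebeest hindcasts it lowers specificity, the true skill statistic and AUC, and tends to raise precision, while training-set differences persist.

I'll score the whole spreadsheet, freeze the predictions, and rescore at increasing minimums up to five to ten species. The curator gets every set of scores, unfiltered first, with prevalence. I'll read the date from the hindcast that leads across cutoffs, even as its AUC slips.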